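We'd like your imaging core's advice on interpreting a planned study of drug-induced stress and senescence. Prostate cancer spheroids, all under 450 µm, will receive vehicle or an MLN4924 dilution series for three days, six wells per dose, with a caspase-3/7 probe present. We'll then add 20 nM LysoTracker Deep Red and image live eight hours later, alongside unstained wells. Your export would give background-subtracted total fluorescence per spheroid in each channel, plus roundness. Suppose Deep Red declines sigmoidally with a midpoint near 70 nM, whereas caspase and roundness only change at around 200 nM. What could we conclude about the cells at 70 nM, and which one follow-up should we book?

LysoTracker earns its place as a senescence readout cell by cell: senescent cells tend to expand their acidic compartments, so each takes up more dye. A summed signal carries that meaning only when the number of cells is about the same across samples. Here you would be summing over a whole spheroid after three days with a drug that disrupts the cell cycle. The vehicle spheroids can keep growing while the treated ones fall behind, so the total mixes how many cells there are with how brightly each stains.

That could produce your curve by itself. A spheroid with half as many unchanged cells gives roughly half the signal. So does one with a quarter as many cells, each twice as bright, which is what senescence might look like. Both could stay round and caspase-negative, since roundness says nothing about size and arrest needs no apoptosis. The caspase total has the same weakness, because a flat signal from fewer cells could conceal more death per cell.

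Your unstained wells cover autofluorescence, and six wells per dose should define the curve adequately. Dye penetration worries me less with eight hours of loading at this size, and poor penetration would mainly dim the larger controls, working against the decline. Dividing by projected area is tempting, but MLN4924 can enlarge cells considerably, so neither area nor estimated volume is a dependable cell count.

At 70 nM, then, you could conclude that each spheroid holds less dye, with no detected rise in total caspase signal. Reduced growth is my leading explanation, but you could not claim lysosomal loss, stress or senescence.

Book one flow cytometry run on stained, dissociated spheroids at vehicle, 70 nM and 200 nM, with counting beads, to get cells per spheroid and Deep Red per cell together. Fewer cells of unchanged brightness would mean reporting the curve as growth inhibition. Fewer, brighter cells would justify pursuing senescence, though not yet claiming it, while dimmer cells would redirect you toward reduced lysosomal content or acidity.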